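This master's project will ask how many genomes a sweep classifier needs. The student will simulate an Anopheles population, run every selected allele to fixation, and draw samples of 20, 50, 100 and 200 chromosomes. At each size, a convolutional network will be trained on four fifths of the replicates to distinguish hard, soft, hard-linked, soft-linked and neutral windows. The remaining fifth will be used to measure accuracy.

The analysis will use the five classes as proposed. Extra classes become relevant when a model trained on completed sweeps meets unfinished hard ones, which it can mistake for linked regions. Reports of that vary by laboratory, so such an application would call for its own check on simulated partial sweeps. Here every selected allele fixes, in the training and test sets alike.

We will balance the classes, hold demography and selection parameters constant, and tabulate a confusion matrix for each sample size. We will recommend the smallest sample at which accuracy levels off.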